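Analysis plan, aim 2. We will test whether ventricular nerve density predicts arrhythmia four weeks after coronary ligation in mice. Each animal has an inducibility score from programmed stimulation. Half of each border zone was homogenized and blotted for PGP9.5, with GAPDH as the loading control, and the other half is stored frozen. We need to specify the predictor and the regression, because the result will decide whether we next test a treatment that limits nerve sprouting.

A border zone band arises from every cell in the sample that makes PGP9.5 (UCHL1), including cardiomyocytes. They supply roughly three quarters of it in healthy mouse myocardium and make more after infarction. That share rests on limited evidence, and confirming it locally would take denervated or cell-specific knockout tissue. Regressing arrhythmia on the band could therefore mistake a myocyte injury response for sprouting.

The predictor will instead come from sections.

1. We will cryosection and post-fix one frozen piece to check fiber preservation.
2. We will co-stain PGP9.5, cardiac troponin T and tyrosine hydroxylase at matched locations, depths and orientations.
3. We will set thresholds against myocyte staining and retain only fiber-shaped profiles outside myocytes.
4. We will divide fiber area by myocardial area, average per heart, and record myocyte size, since hypertrophy dilutes density.
5. We will regress inducibility on that density, then check the association using tyrosine hydroxylase fibers.

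If preservation fails, we will blot tyrosine hydroxylase against total protein and restrict our conclusion to sympathetic marker abundance.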